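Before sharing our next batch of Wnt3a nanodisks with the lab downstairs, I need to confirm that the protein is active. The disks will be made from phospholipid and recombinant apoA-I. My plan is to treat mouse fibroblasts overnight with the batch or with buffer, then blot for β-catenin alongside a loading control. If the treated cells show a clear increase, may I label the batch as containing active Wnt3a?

Run the assay as planned, and accept a clear β-catenin rise over buffer as evidence of active Wnt3a.

The carrier becomes a problem when mouse LSK progenitors are grown for several days and then counted. In those cultures, empty disks increase total and LSK cell numbers, so the cargo has to be judged against empty-disk wells. You are measuring β-catenin in mouse fibroblasts after one night. Empty disks add no measurable signal in that assay, while Wnt3a-loaded disks raise it, so buffer is an adequate comparison.

Plate the fibroblasts at equal density, and treat replicate wells with the new batch or the same volume of buffer. Harvest them together the next morning, within about a day of treatment. Load equal amounts of protein, keep the bands below saturation, and normalize β-catenin to your loading control. Then compare treated wells with buffer wells. You do not need to make a separate empty preparation for this check.

If the increase holds across replicates, label the batch active and send it downstairs.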